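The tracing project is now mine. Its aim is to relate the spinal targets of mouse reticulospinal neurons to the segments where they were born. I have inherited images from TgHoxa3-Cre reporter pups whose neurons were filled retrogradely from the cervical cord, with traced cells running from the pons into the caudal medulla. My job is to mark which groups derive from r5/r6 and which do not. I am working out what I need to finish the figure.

I should repeat the tracing in MafB-Cre reporter pups before marking any group as coming from outside r5/r6. That line includes the entire sixth rhombomere. The transgene in my inherited images stops partway through it, so caudal r6 neurons would look just like neurons born further back.

Adding an Egr2-Cre cross, with the same reporter, will let me split the territory. For each pup, I will calculate the proportion of tracer-filled cells in each group that carry reporter. Groups positive with every driver get the r5 color. Those positive with both MafB-Cre and TgHoxa3-Cre but negative with Egr2-Cre get the rostral r6 color. Those seen only with MafB-Cre get a provisional caudal r6 color. Partly labeled groups could be mixed or mosaic.

Little evidence fixes the exact cutoff, so I will measure both longer domains from the Egr2-Cre r5 stripe in our own embryos. I will also check whether the traced neurons express Cre after differentiation, which could mimic ancestry. Once coverage is confirmed, groups lacking MafB-Cre label can be drawn as arising elsewhere.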